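# AMH-Cre can act in fetal Sertoli cells before the knockout shows

A Cre driver can already be active at a stage you planned to use as a "before" baseline, while the target protein is still detectable. In mice carrying the AMH-Cre transgene inserted in *Plekha5*, on a mixed C57BL/6–129 background, a ROSA26-YFP reporter labels essentially all Sertoli cells by embryonic day (E) 12.5, earlier than expected for this line. When the floxed target is *Nr5a1*, its protein is still present in those cells at E12.5 and is undetectable at E13.5. Results differ between labs, however, so check the timing in your own colony.

If you borrow a later deletion date and treat E12.5 as preceding Cre activity, your baseline may already contain recombined cells. Staining only for the target protein at that stage can miss this. A fully labeled first sample does not reveal onset either, because it shows only that recombination happened by then. Dating onset requires an earlier negative stage.

Reporter activation, target excision and protein loss are separate events, and the E12.5 date applies to the reporter alone. One possible reason for the lag is that existing RNA and protein outlast excision. Alternatively, the reporter may recombine sooner than the target gene. Either way, date Cre activity from the reporter and loss of the protein from staining for it.

The actual onset isn't established, nor is whether these timings carry over to other backgrounds, reporters, targets or Amh-Cre lines. Exact onset matters little if you only need the protein gone at a later stage and confirm that directly.

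When timing does matter:

- **Check your colony.** Immunostain for YFP in E12.5 and E14.5 testes carrying Cre, the reporter and wild-type target alleles, and compare the fraction of Sertoli cells labeled. Even partial labeling at E12.5 means that Cre has already acted.
- **If E12.5 is labeled and you need the onset, try sampling earlier.** E11.5 is a starting point to adjust, not a known negative. Sertoli cells are only beginning to differentiate then, and there are no testis cords to locate them by.
- **Time protein loss separately.** Co-staining for the target and YFP at E12.5 and E13.5, alongside Cre-positive controls with wild-type target alleles, works for NR5A1.

By default, plan for this driver to be active by E12.5, and do not use that stage as a pre-recombination baseline until your own mice show that it is one.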